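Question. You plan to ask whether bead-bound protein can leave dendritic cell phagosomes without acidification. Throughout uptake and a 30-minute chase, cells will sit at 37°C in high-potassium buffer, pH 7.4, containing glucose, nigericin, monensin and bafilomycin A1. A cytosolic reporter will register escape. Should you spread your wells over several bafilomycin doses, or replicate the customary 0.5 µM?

Model answer. An inhibitor appears to define zero here, and inhibited proteins often keep enough activity to matter. A nominally repressed transposon enzyme, for instance, can kill off its bacterial host, probably because a little is still made. Likewise, 0.5 µM bafilomycin can leave mild acidification that may sustain escape. Laboratories differ on this, so anyone relying on the drug alone should measure pH and neutralise by a second route.

However, surviving pumps can acidify a phagosome only if its membrane holds a proton gradient. Nigericin and monensin exchange protons for potassium and sodium, clamping compartments to the pH of this buffer. Whatever is pumped in leaks out again, so more bafilomycin would have no acidity to remove.

Replicate the single dose. Escape in these wells can be reported as occurring without acidification under the clamp conditions.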